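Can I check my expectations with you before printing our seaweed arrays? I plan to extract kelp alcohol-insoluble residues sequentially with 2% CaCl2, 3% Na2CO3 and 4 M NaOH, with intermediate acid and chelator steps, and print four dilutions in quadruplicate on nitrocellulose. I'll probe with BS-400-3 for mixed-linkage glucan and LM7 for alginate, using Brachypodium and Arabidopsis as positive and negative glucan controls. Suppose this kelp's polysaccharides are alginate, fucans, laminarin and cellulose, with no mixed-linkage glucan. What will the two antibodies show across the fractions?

Each spot holds whatever that solvent released and the nitrocellulose retained, so the pattern depends on both solubility and antibody specificity. Calcium chloride takes out laminarin and much of the fucan while keeping alginate insoluble as its calcium salt. Acid converts that to alginic acid, and carbonate then dissolves it as sodium alginate. Chelator releases calcium-bound material, and 4 M NaOH brings out the more tightly held remainder, leaving most cellulose in the pellet.

BS-400-3 recognises glucan containing both β-1,3 and β-1,4 linkages in the same chain. Might laminarin or cellulose fool it, since each supplies one of those linkages? Laminarin is β-1,3 with some β-1,6 branches, and cellulose is purely β-1,4 and barely extracted, so neither presents the mixed sequence. I wouldn't expect either to give a meaningful signal. LM7 is best known as an antibody to partially methyl-esterified pectin, but it also binds alginate, and your kelp has no pectin to confuse the reading.

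So BS-400-3 should stay at background in every kelp fraction, including NaOH. Brachypodium should be clearly positive, most strongly in the alkali extract, and fade with dilution, while Arabidopsis should be negative. Together, those controls make the blank kelp spots a meaningful negative.

LM7 should be strongest in the Na2CO3 fraction, with little or nothing in the CaCl2 and acid extracts. Expect some signal in the chelator and NaOH fractions too, depending on how much alginate remains at those steps. The quadruplicates should agree and the signal should fall across the dilutions, though the most concentrated spots may saturate. Read its intensity as relative abundance of the epitope, since alginate composition affects binding. Any LM7 signal in the plant controls would be pectin. I'd go ahead and print.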